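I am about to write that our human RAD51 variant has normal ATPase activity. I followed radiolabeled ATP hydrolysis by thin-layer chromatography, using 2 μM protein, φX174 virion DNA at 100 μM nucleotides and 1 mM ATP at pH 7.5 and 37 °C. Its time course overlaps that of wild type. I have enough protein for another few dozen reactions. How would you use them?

Overlapping time courses can arise because human RAD51 speeds up with ssDNA only to an optimum, then slows. At your 50 nucleotides per protomer, wild type may have fallen to the rate of a variant that is nearly twofold slower.

Repeat the comparison near 3 nucleotides per protomer, which is 6 μM for you. Bracket it with 0, 2, 4, 8, 12, 20 and 60 μM for both proteins. A lower maximum in the same place argues against weak binding, while one requiring more DNA suggests impaired binding or assembly.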